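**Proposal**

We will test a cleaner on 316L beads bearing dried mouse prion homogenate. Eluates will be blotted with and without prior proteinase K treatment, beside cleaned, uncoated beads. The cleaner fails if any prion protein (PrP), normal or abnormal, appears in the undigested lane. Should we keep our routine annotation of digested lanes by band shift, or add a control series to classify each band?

**Review**

Cleaner residue might produce spurious bands, but the uncoated beads would reveal that.

Classifying by one obligatory trait is more interesting, since it drops real cases that lack the trait. Genuine algal droplet proteins can fail enrichment rules, possibly through dilution by contaminants. Similarly, resistant PrP digested on steel can remain unshifted, and is recognised by surviving when matched uninfected carriers clear.

That may happen here, but it can mislead you only if the decision depends on identifying resistance. Yours depends on the undigested lane, and no relabelling of digested bands changes it.

Keep the routine annotation and skip the extra series. Elute at 95°C for 10 minutes, load equal bead equivalents, and fail the cleaner for any undigested PrP. Report a blank lane simply as no detectable PrP.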